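Anyone purifying a protein would tend to read an empty column as poor expression. With the enzyme ACE2, however, insect cells secrete the protein normally. Its capture tag is lost during the days spent in culture fluid, probably to the enzyme's own trimming activity.

A low platelet count can mislead in a similar way. In citrate tubes left turning on a mixer, platelets stick together and escape counting. The mechanisms are unrelated, but in both cases the material alters while it is held, and the shortfall looks like a property of its source.

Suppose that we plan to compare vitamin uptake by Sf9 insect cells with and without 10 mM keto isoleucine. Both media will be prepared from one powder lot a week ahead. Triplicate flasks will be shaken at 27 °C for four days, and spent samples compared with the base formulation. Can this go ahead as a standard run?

Here the held material is the supplemented medium, and any vitamin that decays in it will inflate the cells' apparent appetite. In CHO medium, this dose can remove upwards of half the riboflavin before inoculation, probably by degradation, while thiamine is essentially preserved despite forming adducts. That evidence is limited, and insect medium differs, so treat the loss as a suspicion and check it before running.

1. Measure riboflavin in each finished medium with a labeled internal standard, when made and at seeding.
2. Shake cell-free flasks of both media at 27 °C for four days, and measure again.
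3. If the media differ beyond assay variability, try later addition of the keto acid or restore riboflavin, and verify by assay.
4. Calculate uptake from each medium's own seeding value, subtracting its cell-free loss.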